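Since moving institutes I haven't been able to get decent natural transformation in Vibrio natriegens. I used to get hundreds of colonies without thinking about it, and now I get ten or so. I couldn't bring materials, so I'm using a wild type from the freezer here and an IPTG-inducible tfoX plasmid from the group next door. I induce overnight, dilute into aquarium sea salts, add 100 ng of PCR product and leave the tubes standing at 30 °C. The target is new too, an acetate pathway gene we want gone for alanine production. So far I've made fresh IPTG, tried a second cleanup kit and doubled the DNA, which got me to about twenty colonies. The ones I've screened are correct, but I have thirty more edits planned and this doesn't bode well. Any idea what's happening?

I'd suspect the replacement plasmid or strain first. Correct colonies that scale with DNA suggest that recombination works but few cells are competent. These are the causes I'd consider, in order:

1. The plasmid may express tfoX poorly. Constructs differ in tfoX source, ribosome binding site and copy number, and can acquire mutations. Sequence the whole plasmid and ask whether it has worked in V. natriegens. The established construct is pMMB67EH-tfoX, carrying the V. cholerae gene.
2. The freezer strain may be a different isolate or a poorly competent derivative. Check its provenance and replace it with fresh ATCC 14048, or whichever strain you used before. If that one lacked the dns nuclease, this could explain much of the gap.
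3. The new edit may be harder. Shorter arms sharply reduce yield, so use about 3 kb per side. Mutants in pta or ackA can also grow slowly, so keep the plates another day.
4. The salts may differ. Use Instant Ocean at 28 g/l, and make sure IPTG is present at this step too.

The quickest test is to run your acetate construct beside a marker targeting dns with 3 kb arms, plus a no-DNA control. Grow overnight at 30 °C in LB with v2 salts, plasmid selection and 100 µM IPTG. Dilute 3.5 µl into 350 µl of salts with IPTG, add 100 ng of DNA and leave standing for five hours. Add 1 ml of growth medium and recover for two hours before plating.

If dns gives hundreds of colonies or more, the problem is your target or donor. If both are poor, swap in the reference plasmid and strain separately. I'd request both now, since thirty edits justify rebuilding a proven system. Conjugative allelic exchange is the fallback for stubborn loci.

Meanwhile, freeze your correct mutant. Once efficiency returns, cotransform three or four unmarked edits with one selected marker per round (MuGENT), which should save you weeks.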